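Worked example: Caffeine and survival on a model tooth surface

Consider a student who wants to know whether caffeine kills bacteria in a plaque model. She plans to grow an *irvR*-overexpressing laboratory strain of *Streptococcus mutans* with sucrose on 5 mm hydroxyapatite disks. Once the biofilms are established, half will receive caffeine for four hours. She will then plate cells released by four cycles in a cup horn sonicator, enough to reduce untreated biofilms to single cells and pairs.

Identical sonication does not ensure identical dispersal. Within four hours, caffeine can toughen these biofilms so that the control routine leaves large aggregates. A clump of a hundred living cells produces just one colony, so counts can fall even when nothing has died.

The student should first process about three treated and three untreated disks, then examine both the suspensions and the disk surfaces under a microscope. If clumps and residue are similarly scarce, four cycles will do.

If the treated biofilms hold together, the first remedy to try is a stepwise increase in sonication. One starting point, workable for single-cell fluorescence imaging, places each disk in 750 µl of phosphate-buffered saline in an ice-cold cup horn, for 12 cycles of 10 seconds on and 10 seconds off at 100% amplitude. Its effects on recovery and viability are not established, so she must image and plate both groups at each step. Falling counts in already dispersed controls would warn of damage.

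She should give every disk the shortest routine that disperses the caffeine group without loss of viability. If none exists, she should replace plating with a readout that does not require single cells.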